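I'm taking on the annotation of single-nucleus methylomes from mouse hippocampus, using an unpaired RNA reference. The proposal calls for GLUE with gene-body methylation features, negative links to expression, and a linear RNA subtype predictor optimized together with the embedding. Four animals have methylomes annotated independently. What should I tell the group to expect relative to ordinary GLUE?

The labels will act on one modality during training, yet we want the payoff in another. A space stretched to fit one set of boundaries may become a worse meeting place for both, though that mechanism is conjecture.

Transcriptional subtypes would set the boundaries here. Methylomes that don't follow them could be misassigned more often, even as the RNA plot persuades us that resolution has improved.

For ATAC, an added RNA classifier usually yields no benefit and tends to hurt GLUE, even on shared types. For methylation I can only suspect the same, so I'll tell them not to count on a gain.

I'll start with unsupervised integration and 30-neighbor labeling, then compare positive label-loss weights using identical seeds and readout. I'll tune on two annotated animals and score mean per-type methylome recall on the other two. The predictor stays only if its advantage exceeds run-to-run noise.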